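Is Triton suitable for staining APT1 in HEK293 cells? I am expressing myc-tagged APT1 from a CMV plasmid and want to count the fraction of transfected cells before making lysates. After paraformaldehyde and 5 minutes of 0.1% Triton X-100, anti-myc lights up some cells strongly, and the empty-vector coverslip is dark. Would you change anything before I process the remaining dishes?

I would carry on as you are. The troublesome case is endogenous APT1, which can remain undetectable until SDS and heat expose what is probably a hidden epitope. You are detecting a myc tag on overexpressed protein, and it is evidently accessible. Denaturing retrieval could also dislodge the cells you want to count.

Keep Triton, set a threshold using empty-vector cells, and divide myc-positive cells by total nuclei in randomly chosen fields. Experience with APT1 staining differs among labs, so check that your positives separate clearly from that control in every batch.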